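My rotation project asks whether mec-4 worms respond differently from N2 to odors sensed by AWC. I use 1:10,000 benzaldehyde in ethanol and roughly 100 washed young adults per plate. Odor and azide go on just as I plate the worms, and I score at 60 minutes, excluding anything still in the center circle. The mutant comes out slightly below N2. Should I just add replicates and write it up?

You could end up reporting a defect in a strain that actually responds as well as N2, or better. After washing, mec-4 worms cling together for about 15 minutes, so they begin searching when the benzaldehyde has already partly evaporated and spread. Your center exclusion does not help, because even the mutants that left started late. More replicates or a longer run would preserve that inequality.

Repeat the experiment with this schedule for both strains.

1. Transfer the rinsed worms to the middle of an unseeded 9 cm plate with no odorant or azide on it, and wick off the buffer.
2. Let them disperse for 15 minutes, then inspect them. This is the step that matters most. If a pilot shows that the mutant needs longer, give N2 longer too.
3. Pipette 1 µL of diluted benzaldehyde on one side and 1 µL of ethanol on the other.
4. After 5 more minutes, put 1 µL of 1 M sodium azide on each spot. Had it been there from the start, it could have paralyzed worms with no odor to follow.
5. Leave every plate for the same period of over 2 hours. Stay at 18–22°C, as warmth can alter results considerably.
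6. Count paralyzed worms in one stereomicroscope field centered on each spot, at the same magnification.
7. Compute (odor − control) / (odor + control). Counting worms that reached neither spot would drag a sluggish strain toward zero.

Note the fraction trapped, because a handful of worms gives an unreliable index. Include several dilutions, plus ethanol-only plates, which should score near zero. If clumps persist, pick about 20 unwashed worms onto an empty plate to shed food, then assay them on a 6 cm plate as a noisy cross-check.

The timings reflect experience with a single allele, the azide delay is not known to be optimal, and the bias is inferred. You can check it by running your old schedule in parallel.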